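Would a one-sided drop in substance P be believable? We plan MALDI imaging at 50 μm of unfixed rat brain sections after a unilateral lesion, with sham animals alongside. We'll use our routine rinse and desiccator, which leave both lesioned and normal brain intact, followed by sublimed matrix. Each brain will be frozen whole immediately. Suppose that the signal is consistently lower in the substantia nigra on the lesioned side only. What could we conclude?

Best answer. Unequal delays after death won't explain it, because both hemispheres are frozen together.

You are also evaporating a rinse from unfixed tissue, which can break a weak, porous specimen, probably by capillary stress. In planarians, both desiccators and nitrogen crack the sections enough to spoil maps at this resolution, and drying from isopropanol with supercritical CO₂ is the remedy.

For that to create a false deficit, though, the tissue has to give way, and yours stays whole under this very treatment, lesion included. Tissues that tolerate ordinary drying gain no needed protection from the extra step. Keep the desiccator and compare the sides across animals as planned. A consistent difference that is absent from the shams would support a lesion-associated reduction in substance P signal in that region.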